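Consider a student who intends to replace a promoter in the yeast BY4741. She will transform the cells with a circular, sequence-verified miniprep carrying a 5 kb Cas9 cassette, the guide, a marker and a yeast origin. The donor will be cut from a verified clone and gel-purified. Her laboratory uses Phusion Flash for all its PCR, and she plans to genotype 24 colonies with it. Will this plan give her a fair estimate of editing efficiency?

Yes, and she can follow it as written.

Polymerase choice becomes a concern when yeast must build the CRISPR plasmid from overlapping PCR products. A cell can then survive selection with a plasmid that contains the marker and origin but lacks another part. In that design, a Cas9 fragment made with Phusion Flash assembles poorly, and preparing the plasmid parts with PrimeSTAR GXL increases the share of edited colonies.

This student's plasmid enters the cell already whole, with Cas9 and the guide joined to the marker. Her donor also comes from cloned DNA. Phusion Flash is used only to read the outcome, so she has no PCR-made parts to test and no reason to change enzymes.

She should co-transform the plasmid and donor, plate on selection and pick her 24 colonies at random. She should then genotype each across the integration junctions, pairing a primer in the new promoter with one in the genome beyond the homology arm. The number correctly edited, divided by the number screened, is the estimate to report.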